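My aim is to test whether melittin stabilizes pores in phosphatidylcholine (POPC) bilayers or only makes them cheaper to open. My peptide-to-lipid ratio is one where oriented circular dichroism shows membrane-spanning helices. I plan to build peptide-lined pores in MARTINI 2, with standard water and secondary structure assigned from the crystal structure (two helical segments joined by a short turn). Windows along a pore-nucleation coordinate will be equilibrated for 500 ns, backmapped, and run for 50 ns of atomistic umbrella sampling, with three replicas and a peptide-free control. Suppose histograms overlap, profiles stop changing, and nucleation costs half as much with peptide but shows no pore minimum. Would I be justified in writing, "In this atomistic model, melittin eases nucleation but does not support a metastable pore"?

If the atomistic model has no metastable melittin pore, its profile should lack an open-pore minimum. The same profile could also appear if a stable pore exists but the simulations never reach it.

Insufficient peptide is an unlikely explanation, since the chosen ratio gives membrane-spanning helices and the pores are built already lined. Histogram overlap establishes sampling along the biased coordinate, while the control establishes the baseline cost. Neither shows that the peptides have found their preferred structure.

That structure comes from MARTINI 2, which holds the assigned secondary structure fixed, tends to overstabilize peptide contacts and, with standard water, represents polar defects poorly. Melittin's bend, terminal fraying and spacing among lipid headgroups all affect how well it stabilizes a pore rim. The 500 ns equilibration therefore favours a lining suited to the coarse-grained model.

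After backmapping, water and side chains relax quickly, but helix refolding and rearrangement within a bilayer can take microseconds. With a diffusion coefficient near 1 µm²/s, a peptide moves only about 0.45 nm in 50 ns, less than its own width. All three replicas could thus retain the same bias and give unchanging profiles. Even a poorly arranged lining could halve the nucleation cost while missing a well only a few kT deep.

A second gap is that nucleation coordinates typically saturate once a continuous water channel forms, so a minimum at a larger radius could go unseen.

The sentence is therefore not justified. The supportable wording is, "For MARTINI-derived configurations sampled atomistically for 50 ns per window, melittin halved the nucleation cost, and no minimum was detected over the range examined." Before any claim about metastability, run unbiased, microsecond-scale atomistic simulations of wider, independently built pores with varied peptide conformations and arrangements, comparing their lifetimes with those of peptide-free pores.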